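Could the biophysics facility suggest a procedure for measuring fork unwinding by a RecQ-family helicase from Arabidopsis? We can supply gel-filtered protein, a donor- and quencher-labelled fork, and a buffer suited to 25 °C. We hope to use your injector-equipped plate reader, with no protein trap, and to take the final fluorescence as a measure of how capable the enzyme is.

An injector delivers one component last, which leaves the others standing together in the well. If a protein is affected by the company it keeps during that interval, the endpoint will partly describe the procedure, however well the replicates agree.

Ordinarily your helicase would stand with DNA and we would inject ATP. Its yeast relative Hrq1 gives us reason to hesitate: it can unwind only about 30% of a fork that way, against about 70% when it stands with ATP and receives DNA last, even as a purified monomer. That is one enzyme, and the mechanism is unknown, so for yours it is only a suspicion. If it applies, though, you would rate a competent helicase as feeble.

We suggest two sets of wells. One will hold enzyme with ATP and magnesium and receive fork, and the other will hold enzyme with fork and receive ATP. Each well should wait five minutes at 25 °C, with trial final concentrations of 100 nM protein, 2 nM fork, 2 mM ATP and 10 mM magnesium. Different plateaus would show that order matters for your protein. If they are equally low, we can move on to reannealing, inactivation and ATP depletion.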